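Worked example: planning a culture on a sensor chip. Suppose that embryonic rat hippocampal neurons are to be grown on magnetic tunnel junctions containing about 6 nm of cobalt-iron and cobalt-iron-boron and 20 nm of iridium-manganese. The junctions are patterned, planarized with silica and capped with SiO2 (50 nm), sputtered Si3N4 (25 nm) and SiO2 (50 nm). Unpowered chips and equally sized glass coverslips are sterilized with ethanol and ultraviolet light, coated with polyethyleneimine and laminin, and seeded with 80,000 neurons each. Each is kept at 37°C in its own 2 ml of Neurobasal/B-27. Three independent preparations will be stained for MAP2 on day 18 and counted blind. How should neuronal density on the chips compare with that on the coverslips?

Neurons attach to the outermost surface of a substrate. Here that is silica coated with polyethyleneimine and laminin, which is chemically almost the same as a coated coverslip. The positively charged polymer binds to both negatively charged surfaces, and laminin supports neurite growth. Planarization removes the steps over the junctions, and an unpowered chip supplies no current or heat. Stray fields from such thin magnetic films are weak and fade over short distances.

The buried metals deserve a thought, because dissolved cobalt and manganese can harm neurons. A continuous 6 nm cobalt-rich film covering 1 cm² contains roughly 5 µg of metal, which would give a few tens of micromolar if it all dissolved in 2 ml. The manganese would contribute a broadly similar amount. Reaching those levels, however, would require metal across the whole chip and wholesale failure of its covering.

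Neither condition fits this design. Patterned junctions normally occupy a small fraction of the area, and they lie under 125 nm of oxide and nitride. The nitride is a good barrier to water and ions, and a defect in one layer is unlikely to line up with defects in the other two. Deposited silica dissolves slowly in warm, near-neutral medium, so the stack should comfortably last 18 days. An occasional pinhole would expose only a tiny share of the metal. Even a thousandth of the generous estimate above would give just tens of nanomolar, far below toxic concentrations.

The density of MAP2-positive neurons on day 18 should therefore be about the same on chips and coverslips, with well-developed dendritic networks on both. Some cells will be lost on each surface, as in any primary culture, and variation among the three preparations will probably exceed any difference between substrates.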